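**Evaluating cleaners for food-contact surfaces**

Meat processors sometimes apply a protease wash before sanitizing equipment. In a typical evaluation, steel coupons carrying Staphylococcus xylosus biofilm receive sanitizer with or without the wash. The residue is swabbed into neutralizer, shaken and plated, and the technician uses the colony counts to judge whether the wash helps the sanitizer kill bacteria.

Unchanged or increased counts do not by themselves show that the wash is useless. Protease can break apart cell clusters that shaking leaves whole, so survivors that once shared a colony now form several.

Include untreated and protease-only coupons, and plate the runoff. Higher counts after protease alone suggest this effect. Whatever those controls show, compare the plated suspensions microscopically. Where clustering differs, gently sonicate every group until counts level off and particle sizes agree, verifying that the procedure spares a dispersed culture. Only equal counts from comparably dispersed samples indicate no detectable added killing.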